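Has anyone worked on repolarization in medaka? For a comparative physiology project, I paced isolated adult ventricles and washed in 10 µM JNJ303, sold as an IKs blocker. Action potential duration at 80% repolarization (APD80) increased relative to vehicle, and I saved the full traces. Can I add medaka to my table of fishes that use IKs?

Not yet. JNJ303 also prolongs zebrafish action potentials, although it hardly inhibits their Kv7.1/KCNE1, so your effect could be off-target.

Calculate APD80 − APD25 for each heart, since IKs block should stretch this late interval. Next, block IKr with 10 µM E4031 for 30 minutes, confirm stability, and add JNJ303 on top. Prolongation through IKs should now be greater. These expectations come from limited zebrafish evidence and may not transfer, so also voltage clamp medaka Kv7.1 with and without KCNE1 to verify block. Enter IKs in your table if all three agree.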